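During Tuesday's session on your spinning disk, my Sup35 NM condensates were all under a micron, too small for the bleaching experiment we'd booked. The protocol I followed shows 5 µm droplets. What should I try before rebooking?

Try a concentration series and more time first, since droplets grow largely by fusing and settling. Measure the stock after a clearing spin, then set up a quarter, half, one and two times the protocol concentration in sealed, passivated glass-bottom wells. More protein often helps, but a sticky domain like NM may stall as tiny, nonfusing droplets when too concentrated. Look at the glass after 10, 30 and 60 minutes, and choose by size and fusion rather than cloudiness. Use 30 to 50 µL in a 384-well plate, because a thin film under a coverslip supplies little material.

If they remain sparse, check the final pH, salt and crowder against the protocol. Sup35 condensation is favoured near pH 6 and at low salt, and leftover urea or guanidine suppresses it. Adding 5 to 10% PEG can help, though it may alter recovery. Check too that the protocol used your construct and tag.

If they're plentiful but stick together like grapes, they're stalled or hardening, and waiting will make that worse. Dilute twofold with the same buffer and watch for several minutes to see whether they grow. Use fresh, spun protein to reduce seeds, and keep the labelled fraction to a few percent. A gentle plate spin just after mixing, about 100 g for a minute, can merge them while they're still liquid.

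Rebook once you've twice seen round droplets of at least 3 to 5 µm on an ordinary microscope. Bring the components and mix them here, so each sample is bleached at the same age. If they stall at 2 µm, whole-droplet bleaching can still measure exchange with the surrounding solution.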